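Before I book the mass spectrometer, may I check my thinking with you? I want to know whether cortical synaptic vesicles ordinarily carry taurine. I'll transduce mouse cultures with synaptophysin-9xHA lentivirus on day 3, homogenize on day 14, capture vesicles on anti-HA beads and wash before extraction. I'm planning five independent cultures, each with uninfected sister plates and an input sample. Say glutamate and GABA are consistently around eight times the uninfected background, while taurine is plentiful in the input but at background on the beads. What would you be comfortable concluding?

The main thing to ask is whether a method suited to glutamate and GABA would also retain taurine. Vesicle capture relies on the cargo staying behind a membrane throughout washing, which can fail for membrane-permeant compounds. Taurine is a very polar zwitterion that crosses bilayers poorly, much like GABA. It would need a fast, selective exit route to disappear while both transmitters remained. With cold, prompt washes, that is unlikely.

Extra tagged synaptophysin could alter vesicle trafficking or release, but to mislead you it would have to abolish taurine loading while leaving glutamate and GABA loading substantially intact. Synaptophysin is not a transmitter transporter, and your eightfold enrichments show that you are recovering filled, sealed vesicles. Modest changes in release would not undermine this measurement of contents.

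Sensitivity sets the more practical boundary. Abundant taurine can raise the bead background, and some of the input will come from glia, so the input does not give its concentration in terminals. Those points leave room for a small pool or a rare vesicle subtype. Hiding a pool comparable to the established transmitters, however, would require a taurine background far higher than theirs. You can check that in the same run by using standards to convert the tagged-minus-uninfected difference into an upper limit relative to glutamate and GABA.

I would book the instrument. Given that result, I would be comfortable concluding that synaptic vesicles from these day-14 cortical cultures contain glutamate and GABA but no detectable taurine, despite its abundance in the cultures. That is good evidence against taurine being an ordinary, substantial cargo of these vesicles. State the detection limit and keep the claim to cultured cortex, leaving open trace amounts, rare populations and nonvesicular release.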